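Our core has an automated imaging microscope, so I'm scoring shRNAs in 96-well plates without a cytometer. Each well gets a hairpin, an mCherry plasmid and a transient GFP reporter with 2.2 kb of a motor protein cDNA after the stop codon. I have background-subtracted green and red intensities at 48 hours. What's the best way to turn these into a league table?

Your green pixels come from protein translated from an RNA with a long target tail. On such reporters, a good hairpin can leave substantial fluorescence, and more tends to remain when its site is far from GFP. That happens inside the cell, so a camera inherits the problem just as a cytometer does. Dividing by mCherry cannot remove it.

Rebuild before you rank. Make a set of reporters, each holding about 400–650 bp of native, sense-strand target right after the GFP stop. Keep sites close to that junction with a few dozen flanking bases, and let adjacent inserts share a site if possible. Image each hairpin with its corresponding reporter, giving each reporter empty-vector and non-targeting wells.

Divide each well's green/red ratio by its reporter's empty-vector ratio, subtract from one, and multiply by 100. Prefer scores above roughly 75% with little change in red.

The evidence is limited and comes from flow measurements, so plot your scores against site position and compare shared sites. Retest discrepancies nearer GFP, then check the leaders against the cell's own transcript.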